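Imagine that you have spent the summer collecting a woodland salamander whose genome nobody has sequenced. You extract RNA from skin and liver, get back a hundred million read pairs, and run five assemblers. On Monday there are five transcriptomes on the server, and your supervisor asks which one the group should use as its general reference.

You would love one number to answer that. But when you choose the number, you have very nearly chosen the winner. RSEM-EVAL asks how well the assembly explains the reads, so completeness pays. Yes, it charges for size, but an assembly stuffed with repeated and misjoined sequence can still come first. Ask TransRate, which values correctness and low duplication, and that assembly may come last, beaten by one full of half genes.

So you run both, with the same reads and the same minimum contig length. Sometimes they agree. Different groups have had different outcomes, which is why you look for yourself.

Next, ask two questions. How many genes came out whole? Count complete BUSCOs and known proteins almost covered by one contig. How much is surplus? Look at duplicated BUSCOs and bases that no reads cover.

Set aside the obviously broken or incomplete assemblies. Where the rest are about equally complete, a sensible rule of thumb is to take the leanest. Then show your supervisor both scores and explain what you gave up.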